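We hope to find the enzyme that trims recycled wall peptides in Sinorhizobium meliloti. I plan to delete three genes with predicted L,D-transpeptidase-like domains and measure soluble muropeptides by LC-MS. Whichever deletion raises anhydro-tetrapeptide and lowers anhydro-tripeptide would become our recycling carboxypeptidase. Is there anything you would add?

Your candidates all resemble transpeptidases, and that matters. In Acinetobacter baumannii, losing the transpeptidase LdtAb produces your expected shift, as does losing the carboxypeptidase ElsL. Only ElsL loss makes UDP-MurNAc-tetrapeptide accumulate. Whether Sinorhizobium behaves alike remains open, so check directly. Search mutant and wild-type extracts for that precursor, with UDP-MurNAc-pentapeptide confirming detection. Where it accumulates, block fragment import and assay the purified protein for carboxypeptidase activity. Where it is absent, examine muramidase-digested walls for lost 3-3 cross-links and tripeptide stems before naming the reaction.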